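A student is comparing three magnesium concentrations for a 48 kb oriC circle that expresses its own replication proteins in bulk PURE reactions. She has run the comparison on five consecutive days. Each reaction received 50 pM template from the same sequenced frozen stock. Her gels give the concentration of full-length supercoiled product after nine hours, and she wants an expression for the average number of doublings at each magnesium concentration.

Every reaction starts from the same stock, so the five days are replicates. Smaller circles, probably formed by breakage and religation, take over when product seeds the next reaction and their speed advantage compounds. That is when suppressing their formation with dextran matters. Here nothing is inherited between days, and the ordinary calculation holds.

After d doublings, output C equals 50 pM × 2^d. Rearranging gives d = log2(C/50 pM). She should calculate d for each reaction, then report its mean and standard deviation at each magnesium concentration, keeping her recipe as it is.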